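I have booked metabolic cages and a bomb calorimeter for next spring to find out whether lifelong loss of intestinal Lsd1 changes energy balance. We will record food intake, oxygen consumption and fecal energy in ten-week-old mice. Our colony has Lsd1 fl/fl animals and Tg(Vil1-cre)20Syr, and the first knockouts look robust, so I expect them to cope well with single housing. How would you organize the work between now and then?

I would use the time to import Villin-Cre 1000, JAX 021504. Your present driver, the constitutive Robine line, tends to leave around 10-40% of the epithelium expressing LSD1. Calorimetry sums over the whole animal, so nutrient uptake by those areas could hide a real defect. They may also explain why your mice look robust. With complete loss, expect slow weight gain and diarrhea, and arrange welfare monitoring accordingly.

1. Breed the new line to your floxed stock, then backcross Cre-positive heterozygotes to fl/fl. About one pup in four will be a knockout.
2. Before scaling up, immunostain LSD1 in Swiss rolls of all three small intestinal regions and colon from several knockouts. Stroma provides your positive control.
3. Score stained crypts over total crypts by region and animal. Continue only if the fraction is close to zero.
4. Track weights from two weeks old.
5. After calorimetry, score again. Lysozyme-positive crypts suggest escape, because complete knockouts lack Paneth cells.

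Compensation has not been shown directly, and outcomes are inconsistent between labs, so stain your existing knockouts alongside the new ones.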